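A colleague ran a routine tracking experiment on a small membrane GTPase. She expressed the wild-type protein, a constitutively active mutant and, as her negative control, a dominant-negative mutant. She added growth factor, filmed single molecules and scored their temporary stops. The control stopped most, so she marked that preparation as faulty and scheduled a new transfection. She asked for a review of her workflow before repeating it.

The preparation may be sound, but the choice of control needs changing. Stops reflect attachment to anything slow, whether upstream or downstream. Many dominant-negative GTPases hold their exchange factor tightly, and that factor may stop more than effectors do. Following EGF, expect roughly twice as much trapping for SOS1 as for BRAF, the likely reason KRAS S17N can exceed both oncogenic and wild-type KRAS.

She should keep the data and make these changes:

1. Use starved or receptor-inhibited wild-type as the low reference.
2. Film the exchange factor and an effector at the same times after stimulation, and calculate trapped time divided by tracked time.
3. Image the mutant and exchange factor in two colors, comparing area-normalized pair distances against an inert membrane protein.
4. Measure GTP loading by pull-down.

A heavily trapped mutant with little GTP that stays near its activator is probably bound unproductively. Not every laboratory sees this pattern, so she should deplete the exchange factor and check that the stops decline before naming it as the cause.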